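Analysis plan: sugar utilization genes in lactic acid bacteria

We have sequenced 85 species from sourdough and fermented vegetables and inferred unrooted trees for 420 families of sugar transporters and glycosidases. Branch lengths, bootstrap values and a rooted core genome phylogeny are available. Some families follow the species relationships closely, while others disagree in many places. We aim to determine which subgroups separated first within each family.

The rooting method will depend on each family's transfer load, because reconciliation performs well when transfers are scarce but drifts toward terminal branches when they abound.

All trees will first receive a minimal ancestor deviation (MAD) root. This minimizes the root mean square, across leaf pairs, of 2d(a,i)/d(i,j) − 1, where d denotes path length and a the ancestor of leaves i and j. We will then count transfers by reconciling against the core phylogeny.

Families with at most about 0.05 transfers per leaf will be rerooted by parsimony at loss/duplication/transfer costs of 1/2/5, which locate roots better than the default 1/2/3. We will extend this approximate cutoff to 0.1 only for nearly error-free trees, since topological mistakes harm reconciliation much more than MAD. All other families will retain their MAD roots, even if their reconciliation scores are slightly worse.

As an indirect check, we will compare smaller-to-larger root clade size ratios between widespread families and the species tree, assuming few transfers cross its basal split. MAD roots in strongly unclocklike families will be marked uncertain.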